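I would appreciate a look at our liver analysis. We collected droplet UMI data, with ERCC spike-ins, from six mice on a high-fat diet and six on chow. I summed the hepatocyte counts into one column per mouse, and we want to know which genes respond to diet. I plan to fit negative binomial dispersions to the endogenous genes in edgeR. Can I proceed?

Fitting dispersions is the standard approach, and its weakness is that it mixes biological variation with technical noise. That matters when you seek variable genes among individual droplets, where spike-in fits can also overshoot. A calculated, depth-adjusted Poisson baseline can serve better there, though findings are mixed and it needs checking against uniform RNA.

Your columns, however, are mice. A diet effect must be judged against variation between animals, so biology belongs in your dispersion. Poisson noise alone would produce false positives. Go ahead as planned.

1. Keep the endogenous genes and remove sparse ones with filterByExpr.
2. Apply TMM normalisation to account for library composition.
3. Build a design containing diet and any processing batch, then run estimateDisp.
4. Fit with glmQLFit and test the diet coefficient with glmQLFTest.
5. Report fold changes alongside false discovery rates.

Before interpreting the list, inspect the MDS and dispersion plots for an outlying mouse or a poor fit, and make sure each animal contributed enough hepatocytes.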